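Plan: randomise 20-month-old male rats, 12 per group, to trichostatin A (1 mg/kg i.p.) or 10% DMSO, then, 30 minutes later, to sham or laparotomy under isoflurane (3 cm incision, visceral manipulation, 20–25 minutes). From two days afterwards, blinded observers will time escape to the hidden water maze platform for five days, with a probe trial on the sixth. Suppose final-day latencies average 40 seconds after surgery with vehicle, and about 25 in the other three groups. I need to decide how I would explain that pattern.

Escape latency depends on both route and speed. At roughly 20 cm/s, a 25-second swim covers 5 metres. Taking 40 seconds over the same route would mean swimming at 12.5 cm/s, nearly 40% slower. The final training day falls about six days after surgery, whereas pain and sluggishness from a small laparotomy peak in the first day or two. With normal healing, some slowing is possible, but that much is unlikely.

The drug's timing also matters. Trichostatin A is cleared within hours, so it could hardly stimulate swimming six days later, and the treated shams show no advantage. Its brief exposure does overlap the operation and the start of the inflammatory response, so a lasting benefit from one dose is plausible. Isoflurane and DMSO are shared with the shams and do not explain the gap.

The likeliest explanation is that laparotomy impairs spatial learning in aged rats and trichostatin A pretreatment largely prevents this, without improving baseline performance. The surgery-by-drug interaction is the relevant test. Similar swim speeds, longer paths and weaker probe preference in the operated vehicle group would confirm the reading. Reduced neuroinflammation through histone deacetylase inhibition is a reasonable proposed mechanism, but would need tissue measurements.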